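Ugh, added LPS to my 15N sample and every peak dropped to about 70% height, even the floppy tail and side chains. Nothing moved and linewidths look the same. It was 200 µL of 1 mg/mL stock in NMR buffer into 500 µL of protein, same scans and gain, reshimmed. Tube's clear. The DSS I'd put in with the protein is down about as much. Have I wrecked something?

No, you've just diluted it. Going from 500 to 700 µL leaves 71% of the starting concentration, and the matching DSS drop confirms it. There's no sign of binding so far.

1. Multiply the new heights by 1.4, or normalise to DSS, and look for any remaining loss.
2. Check your molar ratio before calling it negative. You have about 0.29 mg/mL LPS, roughly 125 µM for Re-LPS but only 15 to 30 µM for smooth LPS, so you may need more.
3. For further additions, use a stock of around 5 mg/mL, ideally containing protein and DSS at the sample's concentrations so that neither gets diluted.

Carry on with this tube. Doubling the scans will recover the original signal-to-noise.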